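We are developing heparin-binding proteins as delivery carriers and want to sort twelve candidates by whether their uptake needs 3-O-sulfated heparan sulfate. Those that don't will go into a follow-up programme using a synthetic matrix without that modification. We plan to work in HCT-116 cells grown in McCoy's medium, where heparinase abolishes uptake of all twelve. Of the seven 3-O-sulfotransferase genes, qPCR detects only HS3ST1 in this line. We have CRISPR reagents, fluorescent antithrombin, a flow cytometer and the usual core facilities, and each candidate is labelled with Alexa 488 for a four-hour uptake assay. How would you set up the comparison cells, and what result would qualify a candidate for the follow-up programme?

Heparinase abolishes uptake of all twelve candidates, so each needs heparan sulfate, and the remaining question concerns one rare modification. With only HS3ST1 detected, the natural comparison is an HS3ST1 knockout against cells given a non-targeting guide.

Notice, though, which result sends a candidate forward. It is unchanged uptake, so any 3-O-sulfate left in the knockout could promote a protein that will later fail on your matrix.

Several worries are manageable. Clonal quirks can be diluted by using independent clones. Labelling differences cancel because each protein is compared with itself. Surface-bound protein can be excluded by quenching external Alexa 488, and a subsaturating dose keeps partial dependence visible.

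The harder matter is knowing that the modification has gone. Antithrombin is the customary probe because of its role in anticoagulation, and it recognises one particular 3-O-sulfated sequence, the kind HS3ST1 makes well. Most other family members mainly make sites that it binds poorly. Your carriers have no reason to share its preference, so antithrombin staining could vanish while sites they use remain.

Does the qPCR close that gap? It makes a large residue less likely, but a transcript below detection can still supply some enzyme, and expression in the parent need not hold in an edited clone. Because these sites are rare to begin with, a small residue could matter. You therefore need a chemical measurement of the chains themselves, including the lyase-resistant tetrasaccharides that routine disaccharide analysis misses.

I would make two independent HS3ST1 knockout clones, using antithrombin only to screen them. Before testing candidates, have the core compare them with control cells by mass spectrometry with 3-O-sulfated standards, accepting only clones with undetectable 3-O-sulfation and otherwise similar heparan sulfate. A candidate qualifies if its internalised signal stays within a preset margin, say 80 percent of control or better, in both clones and remains heparinase-sensitive there. Residual sulfation is a risk and not a finding, but with it excluded I would be fairly confident in that sorting.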